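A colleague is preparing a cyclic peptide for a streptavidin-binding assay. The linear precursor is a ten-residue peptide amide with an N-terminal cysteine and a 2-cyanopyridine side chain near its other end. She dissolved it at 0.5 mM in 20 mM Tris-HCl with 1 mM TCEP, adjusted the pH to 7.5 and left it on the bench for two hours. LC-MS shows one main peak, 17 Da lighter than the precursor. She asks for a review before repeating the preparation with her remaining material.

Start by identifying the aminothiol that attacks the nitrile. Here it is the peptide's own N-terminal cysteine, which makes this an ordinary cyanopyridine cyclisation. Her conditions are appropriate, and she should go ahead.

Dilute reactants in plain buffer do fall short when free cysteine or penicillamine must condense onto both nitriles of a protein-bound 2,6-dicyanopyridine. Those free amino acids carry a charged carboxylate and react sluggishly, so prompt double addition calls for 0.5 M aminothiol with 300 mM NaCl. In her peptide, the cysteine's carboxyl group is part of an amide bond, and the chain holds the aminothiol near the only nitrile. She has no reason to add salt, and free cysteine would compete with ring closure.

The larger preparation can follow the usual routine.

1. Dissolve the precursor at 0.5 mM in the same Tris buffer with 1 mM TCEP. Scale up by volume, because dilution favours cyclisation over reactions between chains.
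2. Confirm pH 7.5 once everything has dissolved. Residual trifluoroacetic acid and TCEP hydrochloride can both acidify a weak buffer.
3. Leave the solution at room temperature for two hours, then analyse an aliquot by LC-MS alongside the precursor.
4. Confirm that the linear material has disappeared and that the product is 17 Da lighter. Forming the thiazoline releases one molecule of ammonia, which accounts for the change she saw. Use the isotope spacing to confirm that the product is a monomer.
5. Purify by reversed-phase HPLC and freeze-dry promptly, since thiazolines can hydrolyse on standing in aqueous acid.
6. Check the purity and mass of the final material before making the assay stock.

Her result is what a successful ring closure should look like, and the procedure needs no revision.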